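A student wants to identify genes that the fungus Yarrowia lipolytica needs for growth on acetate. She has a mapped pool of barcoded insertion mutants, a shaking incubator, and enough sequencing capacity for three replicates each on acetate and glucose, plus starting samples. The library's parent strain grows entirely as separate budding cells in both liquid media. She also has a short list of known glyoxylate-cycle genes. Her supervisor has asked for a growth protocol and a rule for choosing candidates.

Question 1. Most people would begin by shaking the pool in liquid and pelleting the biomass. Is that suitable here?

Answer. Yes. That design runs into trouble with fungi growing as mycelium, whose replicate fitness scores can be nearly uncorrelated. The suspected reason is that hyphae extend and fuse without remixing, so accidents of early growth shape the harvest. Such fungi are better grown on agar and sampled as newly formed conidia. Her strain, however, grows as separate budding cells under both conditions. Shaking mixes them continually, so ordinary liquid competition is appropriate.

Question 2. What should she do at the bench?

Answer. She should revive the pool in rich medium, wash the cells, and freeze starting samples. From the same suspension, she should inoculate three acetate flasks and three otherwise matched glucose flasks, using enough cells to represent each mutant many times. After a similar number of doublings in each medium, she should mix and pellet each culture. She then extracts DNA, amplifies the barcodes, and sequences them alongside the starting samples.

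Question 3. How does she get from reads to candidates?

Answer. She can keep insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene, summed over the samples being compared. Barcode fitness is log2(final relative abundance / reference relative abundance), and gene fitness is the average over that gene's barcodes. A reasonable rule is to require fitness below −1.5 and fitness divided by its estimated standard error below −3, using first the starting sample and then glucose as the reference. She should check that replicates agree and that glyoxylate-cycle mutants drop out on acetate. Finally, she should favour genes with several concordant insertions and confirm them by growing individual mutants.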